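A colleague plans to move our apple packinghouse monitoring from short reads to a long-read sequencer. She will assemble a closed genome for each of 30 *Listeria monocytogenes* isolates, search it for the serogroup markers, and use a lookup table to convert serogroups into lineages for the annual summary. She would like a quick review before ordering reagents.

The sequencing is fine, but the lookup table needs replacing. Although most IIb clones in apple packinghouses are lineage I, a lineage III strain such as ST1512 also types as IIb, even from a flawless assembly. The table would put it in the wrong total.

She should call core-genome MLST alleles for her 30 genomes and for references representing all four lineages, then build a neighbor-joining tree from the pairwise differences. I recommend approving the order, with the summary taking its lineages from that tree even when serogroup points elsewhere.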